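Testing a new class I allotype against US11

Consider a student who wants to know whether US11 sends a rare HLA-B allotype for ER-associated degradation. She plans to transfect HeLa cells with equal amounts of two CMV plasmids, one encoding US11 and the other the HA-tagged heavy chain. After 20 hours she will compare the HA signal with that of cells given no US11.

The assay should use the least heavy chain that can be measured reliably. A CMV-driven class I molecule can remain mostly intact in HeLa cells even while US11 binds it, so the planned comparison could make a sensitive allotype appear resistant. Whether the surplus overloads the cell's disposal machinery or just exceeds the supply of US11 is not known.

No recloning is needed to check. Transfect the HLA-B plasmid at the planned amount, one-fifth and one-twentieth, each with and without a constant amount of US11. Equalize total DNA with promoterless filler, and run HLA-A2 as a sensitive control. At each dose, divide the signal with US11 by the signal without it, then divide by the corresponding ratio for HA-tagged CD99. One minus this value is the fractional loss.

If loss rises with dilution, high expression was concealing it. Adopt the lower dose and confirm turnover with a 30-minute label and chases of 0 and 45 minutes. If loss stays slight, report resistance only when expression per cell has dropped, HLA-A2 is degraded, and the chase reveals no US11-dependent turnover of HLA-B.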